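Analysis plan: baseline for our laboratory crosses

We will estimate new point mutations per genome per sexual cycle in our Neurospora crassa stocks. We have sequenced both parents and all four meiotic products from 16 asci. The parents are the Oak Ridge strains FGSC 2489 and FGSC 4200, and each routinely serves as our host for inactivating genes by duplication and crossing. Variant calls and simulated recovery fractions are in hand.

A quick average would understate the proficient rate by about half if one parent lacked repeat-induced point mutation (RIP). That happens with Mauriceville (FGSC 2225), whose genome stays largely unmutated even beside a proficient partner. Here, however, both parents are Oak Ridge stocks that each inactivate their own duplications, so both are demonstrably competent and averaging is appropriate.

We will count each 2:2 mutation once per ascus, correct for recovery, and divide the total by 32, representing two parental genomes in each of 16 asci. That average will be our baseline for these stocks.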